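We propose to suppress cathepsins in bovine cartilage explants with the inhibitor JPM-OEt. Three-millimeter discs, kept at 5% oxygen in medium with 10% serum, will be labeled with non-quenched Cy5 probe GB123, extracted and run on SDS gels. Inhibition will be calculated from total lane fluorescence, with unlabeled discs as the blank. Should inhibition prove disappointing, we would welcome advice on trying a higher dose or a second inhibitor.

Before choosing either, look at the blank, which lacks the entire reagent. Such a comparison assigns everything a reagent does to the feature it was designed around. Fly geneticists meet this when a gene-silencing hairpin activates the energy sensor AMPK: hairpins with no target can do it too, possibly by engaging the silencing machinery.

Your designed feature is the warhead, and any fluorescence retained without it would pass for uninhibited enzyme. You would underestimate inhibition, and a second inhibitor would leave the same residue.

There is a known candidate. In serum-grown cells, this probe labels albumin near 66 kDa, as does its nonreactive amide analog GB125, and the strong signal survives denaturing electrophoresis. Nobody has established why. The quenched probe GB119 gives only a weak band there. How much albumin cartilage carries over needs checking.

I would therefore next run GB123 and GB125 at equal concentration, starting at 1 µM, each with and without inhibitor. An albumin band should appear in all four lanes. Recalculate inhibition from individual bands at roughly 24–35 kDa that GB125 does not label, and change the treatment only if those remain bright.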